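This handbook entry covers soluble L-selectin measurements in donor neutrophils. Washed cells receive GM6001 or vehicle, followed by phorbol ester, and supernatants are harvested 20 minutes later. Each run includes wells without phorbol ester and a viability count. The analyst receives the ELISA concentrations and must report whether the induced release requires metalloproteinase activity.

These readings arise from a rapid burst of cleavage after stimulation. GM6001 can miss ADAM17-dependent shedding that accumulates over days without a stimulus, but this assay lasts 20 minutes, so the ordinary inhibitor comparison applies.

1. Check that viability is comparable, because damage distorts release.
2. Subtract each matching unstimulated value to isolate the induced signal.
3. Calculate 1 − (induced release with drug ÷ induced release with vehicle) to quantify inhibition.
4. Report clear inhibition as metalloproteinase dependence, because GM6001 blocks several enzymes. That conclusion needs no knockdown.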